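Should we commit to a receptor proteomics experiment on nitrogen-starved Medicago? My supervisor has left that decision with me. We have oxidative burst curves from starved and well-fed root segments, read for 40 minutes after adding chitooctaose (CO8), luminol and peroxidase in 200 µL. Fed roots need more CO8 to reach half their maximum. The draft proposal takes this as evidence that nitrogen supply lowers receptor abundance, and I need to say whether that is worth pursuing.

The proposal assumes that both groups experienced equal doses. Yet CO8 can have a half-life of only about 10 minutes on these roots. If feeding raises chitinase output, or just produces thicker segments, the curves could separate with no receptor change.

I want degradation suppressed during the measurement before we spend anything. Using matched tissue amounts, I will repeat both dose ranges with and without acetazolamide, giving 1 mM for a 30-minute preincubation and 1 mM again in the elicitor mix. By sparing CO8, this inhibitor enlarges the burst and makes calcium signalling faster and more sensitive. Solvent and pH stay equal throughout. I will subtract the corresponding no-CO8 wells and fit four Hill curves with independent maxima.

A gap that survives would support studying perception, provided timed MALDI-TOF samples show similar residual loss. A gap that closes would point toward degradation. Either reading requires that the drug leave flg22 responses and root-free peroxide luminescence alone. There is no established EC50 shift that I could apply to our existing data, so my recommendation waits for these plates.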